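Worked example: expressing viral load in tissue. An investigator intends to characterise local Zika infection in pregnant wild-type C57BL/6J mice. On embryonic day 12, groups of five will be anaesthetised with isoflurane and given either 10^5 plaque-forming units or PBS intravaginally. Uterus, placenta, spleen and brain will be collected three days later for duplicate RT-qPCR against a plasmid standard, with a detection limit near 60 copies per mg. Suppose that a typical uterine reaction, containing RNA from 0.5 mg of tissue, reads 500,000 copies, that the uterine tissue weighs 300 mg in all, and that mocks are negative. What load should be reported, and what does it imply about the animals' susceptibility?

RT-qPCR counts copies of a viral RNA sequence, whether or not they belong to infectious particles. The plasmid standard converts the signal into copies per reaction, and dividing by the tissue represented in that reaction gives the load.

Here, 500,000 copies divided by 0.5 mg is 1 × 10^6 copies per mg, or 10^9 per gram. That is roughly 17,000 times the detection limit. If the sample is representative, the full 300 mg holds about 3 × 10^8 copies.

Because the assay also detects input virus, it is worth asking whether leftover inoculum could supply that much. Virus stocks contain many more genomes than plaque-forming units, roughly 100 to 1,000 times as many, which would put the dose at about 10^7 to 10^8 copies. The uterus alone therefore holds around 3 to 30 times the entire estimated input. Moreover, much of a vaginal dose leaks out or is cleared over three days, and little should pass the closed cervix of a pregnant mouse. Even with an unusually genome-rich stock delivering 10^9 copies, about a third of the dose would have to reach the uterus and persist there. Residual inoculum is not a credible explanation for a load this large.

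The investigator should report a typical uterine load of **1 × 10^6 viral RNA copies per mg of tissue (6.0 log10)** at three days after inoculation, with mocks below detection. Averaging each animal's duplicates and plotting the five log-transformed values will show the spread.

The result indicates that pregnant wild-type C57BL/6J mice, despite intact interferon responses, are susceptible to local Zika replication in the reproductive tract after vaginal exposure at this dose and stage. The placenta, spleen and brain measurements will show how far the infection extends beyond the uterus.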